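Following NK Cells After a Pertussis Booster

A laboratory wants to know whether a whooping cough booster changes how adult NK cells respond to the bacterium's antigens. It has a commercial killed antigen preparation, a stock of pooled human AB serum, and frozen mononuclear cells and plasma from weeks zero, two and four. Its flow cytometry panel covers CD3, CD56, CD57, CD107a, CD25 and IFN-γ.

Simply comparing CD107a and CD25 across visits in pooled serum may miss the effect. With influenza antigen, adult IgG already supports both at baseline, and CD25 depends on IgG and type I interferon but not detectably on IL-2. Adult pools also contain pertussis antibodies, so examine antibodies and cells separately.

1. Batch-test one serum lot. Pass part through protein G Sepharose, sterile-filter it, and confirm roughly 95–98% depletion by antigen-specific ELISA.
2. Make matched media with 10% intact or depleted serum.
3. Thaw each donor's visits together and rest the cells for 4–6 hours without cytokines.
4. Culture 200,000 cells per well for 18 hours in each medium, with and without antigen. Include anti-CD107a throughout, adding monensin and brefeldin A at hour 15.
5. If pilot responses are weak, add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.
6. Subtract the matched control from each percentage positive. Intact minus depleted estimates the IgG contribution. Post-booster minus baseline, within one medium, estimates cellular change. Make IFN-γ the primary cellular readout, because it reflects IL-2 help and survives depletion.
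7. Stratify by cytomegalovirus serostatus and CD57. Include 5 ng/ml IL-12 plus 50 ng/ml IL-18, since seropositive donors may show enhancement mainly there.
8. Measure antibody effects by CD107a, applying paired pre- and post-booster plasma to the same baseline cells, separately for each vaccine type. A fixed pool cannot reveal these effects. Begin with two-week plasma and six-hour cultures, then try four-week plasma and 18 hours.

This approach rests on limited influenza evidence, and laboratories' findings are mixed. Plasma taken after intramuscular vaccination can raise CD107a but sometimes lowers it, so establish the direction for pertussis yourself. Also confirm that depletion reduces CD107a and CD25 while sparing IFN-γ, and that anti-IL-2 reduces IFN-γ against an isotype control. Do not count on depletion to uncover a hidden CD107a or CD25 boost.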